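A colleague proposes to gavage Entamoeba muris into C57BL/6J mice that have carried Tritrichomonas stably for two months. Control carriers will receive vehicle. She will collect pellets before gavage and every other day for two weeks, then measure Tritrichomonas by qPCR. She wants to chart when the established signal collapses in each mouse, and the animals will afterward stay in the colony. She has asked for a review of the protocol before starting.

The protocol uses a suitable sample. Fecal qPCR misleads when the two protists are given simultaneously and pellets are used to explain ileal tuft cell transcripts four weeks later. In that setting, a reduction in cecal Tritrichomonas goes unseen in feces, and the transcripts track the cecal burden.

Her mice will already have established Tritrichomonas when E. muris arrives, and her question concerns the timing of its collapse. With this order of infection, the fecal signal nearly vanishes within about ten days. Pellets show that loss plainly, and they let her follow the same animal throughout. Two weeks of sampling covers the expected decline.

She can carry out the work in the usual way.

1. Confirm that every mouse is positive before gavage, and keep that value as its baseline. House treated and control animals separately.

2. Collect fresh pellets from individual mice on the planned days, recording their mass and storing them all alike.

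3. Use about 150 mg of feces in 1.5 mL of stool lysis buffer. Bead-beat for 30 seconds, incubate at 95°C for five minutes, and bead-beat once more before purifying the DNA. Include an extraction blank.

4. Run Tritrichomonas 18S qPCR alongside purified amplicon spanning 10⁷ copies to one. Calculate the standard's copies/µL as (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs), and include wells without template.

5. Plot copies per gram against day on a logarithmic axis, with one trace for each mouse and the vehicle controls alongside. Mark samples that fall below the detection limit instead of entering them as zero.

6. Choose a threshold for collapse beforehand, and record the first day on which each mouse falls below it and stays there. Describe the outcome as loss of fecal signal, in copies rather than organisms.

Killing mice for cecal contents would cut short the individual time courses she needs. I recommend approving the fecal protocol as proposed.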